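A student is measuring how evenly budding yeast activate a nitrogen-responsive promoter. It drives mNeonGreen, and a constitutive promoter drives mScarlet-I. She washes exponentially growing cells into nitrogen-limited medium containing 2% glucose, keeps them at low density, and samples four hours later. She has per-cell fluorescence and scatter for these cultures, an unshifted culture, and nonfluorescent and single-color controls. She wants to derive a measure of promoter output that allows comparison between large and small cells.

Begin with what produces each signal. After background correction, a cell's fluorescence is approximately

G = a × C × P × f_green

R = b × C × f_red

Here C is general expression capacity, P is relative promoter output accumulated over time, and a and b collect constant factors. Each f is the fraction of protein able to fluoresce at the cell's pH, approximately 1/(1 + 10^(pKa − pH)). Division cancels capacity:

G/R = (a/b) × P × (f_green/f_red)

The ratio therefore follows P whenever the final factor is alike across cells. That condition fails after glucose withdrawal, when a subset acidifies strongly. With reported yeast pKa values near 5.4 for mNeonGreen and 4.0 for mScarlet-I, the factor falls to about one third at pH 5. Such experiments call for a red reporter divided by forward scatter.

Her cells, however, still have plentiful glucose, and four hours of nitrogen limitation is not expected to produce that acidic subset. Near pH 7, both calculated fractions exceed 0.97, leaving

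G/R ≈ (a/b) × P

She can use the ordinary two-color ratio as follows.

1. Select single, unbudded cells so that each event represents a comparable unit.
2. Subtract background using the nonfluorescent cells, and correct spillover using the single-color controls. Additive signals would not cancel on division.
3. Confirm that red is comfortably above background, then calculate G/R for every cell.
4. Divide each ratio by the unshifted culture's median ratio, measured at the same settings. This cancels a/b and gives output relative to the unshifted state.
5. Plot the distribution for each culture on a logarithmic axis, and report its median and spread.

The median describes induction relative to the reference promoter. The spread, which includes some measurement noise, describes how evenly the cells respond.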